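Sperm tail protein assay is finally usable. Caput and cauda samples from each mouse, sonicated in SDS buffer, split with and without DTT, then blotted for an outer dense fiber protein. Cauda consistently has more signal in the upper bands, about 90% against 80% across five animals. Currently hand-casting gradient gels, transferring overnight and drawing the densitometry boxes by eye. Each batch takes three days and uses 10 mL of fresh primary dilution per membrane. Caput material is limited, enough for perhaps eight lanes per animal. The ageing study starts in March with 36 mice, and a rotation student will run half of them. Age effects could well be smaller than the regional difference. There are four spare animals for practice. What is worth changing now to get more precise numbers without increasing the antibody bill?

I'd change the quantification first. At 80 to 90% upper signal you're near the ceiling, and large species transfer unevenly. Measure nonreduced monomer relative to total monomer in the matched DTT lane, since 20% versus 10% is a twofold difference. Check that DTT really collapses the upper bands, as very cysteine-rich proteins can resist standard doses. Load about a fifth as much reduced sample, normalize to a total protein stain, and use fixed boxes and one background rule, blind to age.

Use the four spare animals to establish the linear range, compare the precision of both readouts, and make an aliquoted reference pool for every gel. If you don't already, collect into 20 mM N-ethylmaleimide so caput thiols can't oxidize during handling. If cauda monomer is too faint to measure precisely, try a DTT series at fixed time and temperature, since partial reduction may expose differences hidden near the ceiling. Adopt an intermediate dose only if it separates caput from cauda better relative to replicate scatter. Duplicate pairs take four caput lanes, leaving four for repeats.

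Precast gradients from one lot should cut variation and time, or multicast your own if money is tight. Keep the overnight transfer. Sealed pouches need only 2 to 3 mL of primary at your current dilution, which pays for the duplicates.

Before March, have the student and yourself independently process the same split samples to see how small an effect you can resolve. Then balance ages across operators and gels, keeping each mouse's caput and cauda together and treating the mouse as the replicate.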